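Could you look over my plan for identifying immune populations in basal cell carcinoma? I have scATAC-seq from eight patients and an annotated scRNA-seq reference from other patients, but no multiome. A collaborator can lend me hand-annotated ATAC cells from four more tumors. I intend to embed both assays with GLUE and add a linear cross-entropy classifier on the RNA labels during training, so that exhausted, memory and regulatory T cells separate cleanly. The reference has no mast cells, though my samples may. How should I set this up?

Leave the classifier out of training. That loss lowers GLUE's accuracy on ATAC cells, and for most other deep-learning integration methods it brings no clear gain on shared cell types. The exception is scDML, which benefits substantially. In about half of methods, the loss also raises confidence on types missing from the reference, where any label assigned must be wrong.

Here is what I would do.

1. Look for the missing populations first. Even unsupervised GLUE handles them poorly, and any mast cells would receive another type's name. It may help to run scGCN and annotate by hand the cells whose predictions are diffuse and low in confidence.

2. Integrate the RNA and ATAC cells with GLUE, using only its own objective. As you have no paired data, bindSC is also a good choice.

3. Fit a k-nearest-neighbor classifier with k = 30 to the embedded RNA cells. Each ATAC cell takes the most common label among its 30 closest RNA cells.

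4. If you still want the extra loss, test it on your collaborator's tumors. Train with a weight of zero and a few nonzero weights, such as 0.01, 0.1 and 1, with several seeds each. Whether tuning can rescue the loss is an open question.

5. Read out every run with the same neighbor classifier, keeping the ATAC annotations out of training. Score balanced accuracy on the held-out patients: calculate the fraction of each true type labeled correctly, then average those fractions. Cleanly separated RNA T cell clusters cannot tell you whether the ATAC labels are right.

6. If a weight beats zero by more than the spread between seeds, check how confidently it labels types absent from the reference, such as mast cells.

Adopt that weight only if it passes both checks. Otherwise, annotate your eight tumors with unsupervised GLUE and the 30-neighbor vote.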